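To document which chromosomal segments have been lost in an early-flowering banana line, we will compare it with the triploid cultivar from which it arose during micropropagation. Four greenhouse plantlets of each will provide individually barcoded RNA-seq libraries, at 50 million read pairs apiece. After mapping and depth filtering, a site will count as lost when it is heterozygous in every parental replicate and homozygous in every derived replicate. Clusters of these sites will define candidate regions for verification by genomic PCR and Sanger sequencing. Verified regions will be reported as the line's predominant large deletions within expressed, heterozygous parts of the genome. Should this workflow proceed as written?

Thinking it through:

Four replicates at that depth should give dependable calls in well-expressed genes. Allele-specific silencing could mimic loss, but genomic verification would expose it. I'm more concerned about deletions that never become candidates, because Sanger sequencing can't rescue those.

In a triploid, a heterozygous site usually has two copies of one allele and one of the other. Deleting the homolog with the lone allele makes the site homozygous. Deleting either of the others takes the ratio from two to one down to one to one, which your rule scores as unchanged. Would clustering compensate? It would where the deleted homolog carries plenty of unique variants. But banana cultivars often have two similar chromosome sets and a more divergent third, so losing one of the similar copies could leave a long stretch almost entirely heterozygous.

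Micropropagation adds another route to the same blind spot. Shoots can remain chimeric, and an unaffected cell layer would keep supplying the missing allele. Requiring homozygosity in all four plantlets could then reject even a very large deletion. Would asking for three of four fix that? I don't think so. If shoots inherit different mixtures of cell lineages, a deletion carried by most of the line might look complete in just one sampled plantlet, and a majority rule would still erase it. Pooling is no better, since equal parts of deleted and intact material leave the lost allele at roughly a sixth of reads, which looks heterozygous.

So I would keep the libraries and change the analysis. Compare each derived plantlet separately with the parental baseline, looking across neighboring genes for runs of complete or partial allele loss, with the remaining heterozygous sites moving toward one half. Keep every such region, even if only one plantlet shows it, and reserve agreement among replicates for point markers.

Then confirm copy number in genomic DNA and genotype each region in a few dozen plantlets, sampling roots as well as leaves. That survey should decide which deletions you call predominant.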